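**Can a reporter spoil the movement you want to measure?**

In the parasite Toxoplasma, an enzyme carrying a fluorescent protein and a removal tag can support gliding poorly even before removal is triggered. Removing it then lowers gliding no further, so it seems unnecessary for that movement. Bulk is probably responsible, and any large attachment could similarly disable its carrier.

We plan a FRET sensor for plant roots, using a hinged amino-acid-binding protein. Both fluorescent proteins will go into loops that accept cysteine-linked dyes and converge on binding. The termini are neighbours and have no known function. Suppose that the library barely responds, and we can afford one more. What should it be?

Again the working molecule carries a heavy load, which may suppress activity before the test begins. The inserts match the enzyme's tag, and closure matches gliding, so a usable scaffold could look unresponsive. We cannot shrink fluorescent proteins, but we can relocate them.

Adjacent termini can outperform mobile loops, probably because fluorophore rotation also changes FRET. That evidence comes from another protein, so test it here:

1. Leave the binding protein intact, since dye tolerance doesn't establish insertion tolerance.
2. Fuse five donors and five acceptors, native and circularly permuted, to its termini in all 25 pairings.
3. Record spectra with and without ligand, keeping clones whose peaks reproducibly move in opposite directions.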